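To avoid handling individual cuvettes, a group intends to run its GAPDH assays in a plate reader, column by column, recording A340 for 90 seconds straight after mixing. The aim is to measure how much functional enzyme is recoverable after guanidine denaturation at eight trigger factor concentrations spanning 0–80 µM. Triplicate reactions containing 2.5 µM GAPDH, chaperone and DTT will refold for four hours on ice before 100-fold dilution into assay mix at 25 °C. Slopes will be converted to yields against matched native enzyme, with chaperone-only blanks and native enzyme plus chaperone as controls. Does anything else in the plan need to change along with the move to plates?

Reading one column for 90 seconds should give enough points for a slope, and matched native enzyme cancels the plate's path length. The blanks cover background activity in the chaperone, while native enzyme plus chaperone covers interference with catalysis. None of those controls has to fold, though, so all could behave perfectly while the yields mislead.

What concerns me is the state of the denatured GAPDH after four hours on ice. It must fold and assemble into tetramers to become active, and cold slows those steps. Trigger factor also binds folding intermediates, and at 80 µM it is in 32-fold excess, so a released chain is likely to be recaptured. Much of the protein could be protected from aggregation and fully recoverable, yet still inactive when sampled.

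Dilution lowers the chaperone to at most 0.8 µM and warms the sample, both of which should let folding proceed. But 90 seconds is probably too short for release, folding and assembly, particularly with GAPDH now at 25 nM. The curve could then fall at high trigger factor and suggest lost enzyme where there is only delay. Even linear traces would not reassure me, because recovery over an hour barely bends a 90-second slope. Oxidation of the catalytic cysteine is a lesser worry with DTT present.

Simply reading for longer would run into substrate depletion and product buildup. The protein needs warm recovery time before it meets substrate, preferably while still concentrated enough to assemble efficiently.

So I would move to plates and add a 25 °C incubation between the ice step and the assay, treating the native controls identically. To set its length, I would run one pilot at zero, intermediate and 80 µM trigger factor, sampling over several hours and overnight, with parallel aliquots diluted tenfold into substrate-free buffer containing DTT to reduce recapture. If both reach the same normalized plateau, I would incubate undiluted for the time the slowest condition needs. If the diluted aliquots recover more, I would use that dilution during recovery for every sample, keeping the overall dilution at 100-fold.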